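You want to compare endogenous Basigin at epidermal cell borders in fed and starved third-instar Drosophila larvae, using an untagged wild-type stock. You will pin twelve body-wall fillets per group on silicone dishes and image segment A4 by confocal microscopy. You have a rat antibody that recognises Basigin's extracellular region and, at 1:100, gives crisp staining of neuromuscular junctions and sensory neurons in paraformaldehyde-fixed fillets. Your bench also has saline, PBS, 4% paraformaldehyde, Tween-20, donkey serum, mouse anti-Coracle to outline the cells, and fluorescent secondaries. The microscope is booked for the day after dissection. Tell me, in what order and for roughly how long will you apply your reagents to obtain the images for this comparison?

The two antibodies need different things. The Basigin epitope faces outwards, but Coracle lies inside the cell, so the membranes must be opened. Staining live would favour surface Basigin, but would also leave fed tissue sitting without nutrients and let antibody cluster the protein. What if fixing first avoided those problems but cost you the epidermal signal? Your evidence for the antibody comes from neurons and junctions, which could stay bright while the borders showed nothing.

Nothing on your bench predicts that outcome, but experiments with this antibody suggest that it can happen, and that labelling before fixation recovers the borders. Nobody knows why, and the evidence is only qualitative. One extra fillet, fixed first, would expose the difference. Keeping the live step short and equal for both groups limits nutrient withdrawal and clustering, though it cannot exclude them, and your comparison will be of surface Basigin.

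The larger risk is having nothing to measure, so start with anti-Basigin (1:100 in saline) on unfixed fillets for 15 minutes at room temperature. Rinse in PBS three times for 3 minutes, fix 18 minutes, wash, and block one hour in PBS with 0.3% Tween and 5% serum. Apply anti-Coracle overnight at 4 °C. Wash, apply secondaries two hours, wash, mount and image A4 at fixed settings, including the extra fixed-first fillet.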